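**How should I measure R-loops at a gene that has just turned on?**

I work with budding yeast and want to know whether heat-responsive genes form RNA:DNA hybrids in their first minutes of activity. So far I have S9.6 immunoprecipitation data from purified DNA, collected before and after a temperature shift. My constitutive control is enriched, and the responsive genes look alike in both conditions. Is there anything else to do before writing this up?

Data like yours come from hybrids that have lasted through lysis, purification and digestion before meeting the antibody. A flat result can mean either that none formed or that none survived. Acutely induced hybrids can be missed, probably through instability, and a constitutive control cannot distinguish these possibilities. Use R-ChIP, which crosslinks tagged RNase H1 where it binds inside cells.

1. Prepare one strain with tet-off FLAG-tagged yeast RNase H1 and another with empty vector. Keep both in 5 µg/mL doxycycline until 16 hours before harvest.
2. Grow to OD600 0.5 at 25 °C. Leave part of each culture unshifted. Mix the rest with an equal volume of 49 °C medium and incubate for 15 minutes at 37 °C.
3. **Fix before centrifuging, since capture depends on this.** Treat 20 OD units with 1% formaldehyde and 100 mM potassium phosphate, pH 7.5, for 10 minutes at culture temperature. Add glycine to 0.27 M, wash cold and freeze.
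4. Disrupt with beads in 1 mL lysis buffer (50 mM HEPES pH 7.4, 140 mM NaCl, 1 mM EDTA, 1% Triton, 0.1% deoxycholate, protease inhibitors). Sonicate, spin for five minutes at 2,500 × g and reserve 2% of the supernatant as input.
5. Bind the remainder to 25 µL anti-FLAG agarose overnight at 4 °C.
6. Give two washes each in lysis buffer, that buffer plus 360 mM NaCl, and 250 mM LiCl ChIP buffer, then one in TE.
7. Elute at 65 °C for 10 minutes in TE containing 1% SDS. Digest with proteinase K in 250 mM NaCl for an hour at 42 °C, heat for 30 minutes at 65 °C and purify.
8. Run gene-body and intergenic qPCR, calculating percent input ≈ 2 × 2^(Ct_input − Ct_IP). Avoid normalizing to constitutive genes, which heat can repress.

A positive must exceed the unshifted, intergenic and heated empty-vector values, since strong transcription alone produces spurious signal.

Occupancy is indirect, and surplus enzyme can remove hybrids. Check whether a related phenotype increases in a THO mutant and decreases with RNase H1 overexpression. The advantage over DRIP is not established across genes, so report both assays.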